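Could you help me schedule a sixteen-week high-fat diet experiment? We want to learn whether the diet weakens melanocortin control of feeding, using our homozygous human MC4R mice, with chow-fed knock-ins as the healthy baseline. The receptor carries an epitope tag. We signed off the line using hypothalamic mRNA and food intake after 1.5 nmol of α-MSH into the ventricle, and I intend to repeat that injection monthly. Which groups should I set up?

Your 1.5 nmol challenge is nearly forty times the dose likely to reveal reduced sensitivity. Although α-MSH is the natural agonist, that much can fully suppress feeding through a compromised receptor. Your healthy baseline is therefore unverified, and the monthly test could miss a diet effect too.

Before changing diets, find the lowest dependable dose in wild-type littermates. Challenge both genotypes with vehicle, that amount and a fivefold larger amount. Reasonable candidates are 40 and 200 pmol, delivered as 2 µL of 20 and 100 pmol/µL, although they are not well established and need your own pilot. Dose two hours before lights-out and normalize five-hour consumption to individual baselines.

Look for a genotype-by-dose interaction. Knock-ins that fall short only with less peptide are less sensitive, whether because of the human receptor or its tag. If everyone responds maximally to both amounts, step down again. Compare starting weights as well.

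Then set up four groups, with each genotype on each diet, and retain both doses at every challenge. This lets you distinguish an inherited deficit from one the diet causes.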